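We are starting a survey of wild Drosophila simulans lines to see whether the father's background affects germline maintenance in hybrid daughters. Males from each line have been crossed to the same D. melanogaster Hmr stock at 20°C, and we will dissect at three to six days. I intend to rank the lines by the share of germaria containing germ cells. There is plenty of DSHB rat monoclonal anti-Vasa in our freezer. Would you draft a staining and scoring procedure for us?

Most people would reach for that monoclonal and call each unstained germarium empty. However, it binds melanogaster Vasa and not simulans Vasa, and these hybrids can have only the simulans protein at detectable levels from the germarium through stage 3. You could miss almost all occupied germaria. Bright melanogaster controls, labeled older hybrid chambers and whole-ovary Western bands would all reassure you falsely, because none tests the early hybrid cells.

1. Above all, obtain an antibody that recognizes both proteins, and prove that it stains germaria from each parental species. For a rabbit polyclonal, a starting point is 1:500 after 30 minutes of fixation in 3.7% formaldehyde, though sera differ.

2. Adjust the microscope on hybrid germaria. Simulans Vasa can be several times scarcer than melanogaster Vasa in hybrid ovaries, so settings chosen on bright tissue may lose it.

3. Co-stain each cross with both antibodies. Calculate the monoclonal's miss rate as germaria positive only with the cross-reactive antibody, divided by all germaria positive with the cross-reactive antibody. The delay rests on narrow, qualitative evidence and its cause is unknown, so your lines may differ.

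4. Verify emptiness without relying on Vasa. Traffic jam marks somatic cells. Alpha-spectrin shows round spectrosomes in stem cells and cystoblasts, and branched fusomes in cysts. Call a cell a stem cell only if it has both a spectrosome and a niche position, because differentiating cells can sit at the tip.

5. For each line, divide occupied germaria by all germaria scored. State the antibody and whether you included every ovary or only developed ones. Describe any negatives from the monoclonal alone as lacking detectable melanogaster Vasa, and repeat the staining before calling them germ cell loss.

Collect generously, since true depletion is also substantial. Most females may lack developed ovaries, and most ovarioles in developed ones may really be empty.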